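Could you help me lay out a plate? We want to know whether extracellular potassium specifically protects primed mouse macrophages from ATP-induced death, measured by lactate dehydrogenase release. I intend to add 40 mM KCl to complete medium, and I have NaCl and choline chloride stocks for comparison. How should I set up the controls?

Test every salt at both 10 and 40 mM, alongside ATP with no added salt. That reference defines 100% killing and is the only way to see whether a control acts on its own. Also prepare salt-matched wells without ATP and with detergent, to detect toxicity and readout interference.

The low dose matters because unequal inhibitors look alike near saturation. In amoebic killing of human cells, sodium and choline chloride protect, and a high dose of NaCl can nearly equal KCl. That may not carry over to ATP, and this plate will tell you.

Should KCl protect while the controls do nothing, carry on at one dose. Should all three fail, try more potassium by isotonic substitution.

Should a control reduce death, titrate all three from a few millimolar to 50 mM, adding potassium sulfate at half the KCl molarity. Express its doses as potassium, inspect the fits, and compare half-inhibitory concentrations with confidence intervals. Report selectivity only if the potassium curves lie together, at clearly lower doses than the controls.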